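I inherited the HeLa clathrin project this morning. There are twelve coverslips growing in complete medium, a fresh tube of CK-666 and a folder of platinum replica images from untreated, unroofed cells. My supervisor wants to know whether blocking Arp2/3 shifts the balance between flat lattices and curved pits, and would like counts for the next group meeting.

I can't simply dose these dishes, because branched actin stays abundant under CK-666 at 2–10% serum and could hide a real effect. I'll drop to 0.1% serum for about 18 hours and stay there during 4 hours of 200 µM drug. Starving enlarges flat lattices somewhat, so my baseline must be DMSO coverslips on the identical schedule. Before classifying shapes, I'll tally lattices contacting branched actin in each group's micrographs. Controls should keep their networks, and most treated lattices should have none. If branches remain common, finding no shift tells me little.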